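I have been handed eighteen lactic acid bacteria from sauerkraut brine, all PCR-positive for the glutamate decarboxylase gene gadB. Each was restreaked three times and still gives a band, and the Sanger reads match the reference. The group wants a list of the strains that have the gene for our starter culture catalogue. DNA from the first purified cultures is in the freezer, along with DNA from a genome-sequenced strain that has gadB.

My instinct is to sign these off, but the reads only identify what amplified. Template a thousand to millions of times below carrier levels can give matching bands, even after five restreaks. I need copies per genome.

I'll run qPCR for gadB and single-copy tuf against quantified standards, include our sequenced strain and a blank, and divide gadB copies by tuf copies. Roughly one or more supports carriage, while around 0.001 or less means trace. Those boundaries rest on little evidence, so I'll look for the gene in the genome sequence of anything doubtful.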